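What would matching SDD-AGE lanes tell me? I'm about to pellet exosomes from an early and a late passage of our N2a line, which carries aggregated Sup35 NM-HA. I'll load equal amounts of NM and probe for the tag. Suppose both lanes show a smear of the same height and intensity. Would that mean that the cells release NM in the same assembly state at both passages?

It would show only that the SDS-resistant material looks similar. NM exosomes that match by SDD-AGE can differ markedly after cross-linking, with one sample rich in monomer and small oligomers and the other in larger multimers. SDD-AGE may miss fragile oligomers, though uneven cross-linking could also contribute.

Match your samples for NM. Before any detergent goes in, mix 10 µL of exosomes with 5 µL of 0.015% glutaraldehyde (0.005% final) and hold at 37°C for 15 minutes. Stop with 1 µL of 1 M Tris-HCl, pH 8, then run SDS-PAGE and blot.

Treat exosomes from cells with only soluble NM the same way. They give a diffuse smear even though their lysate shows no multimers, so a smear alone doesn't mean aggregation.

If the passages differ, equalize total protein with NM-free vesicles and repeat at the original dose, a lower one and a higher one. Also cross-link sonicated aliquots. Convergence at equal protein points to cross-linking efficiency. Conclude in favor of different assembly states when the difference survives both checks.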